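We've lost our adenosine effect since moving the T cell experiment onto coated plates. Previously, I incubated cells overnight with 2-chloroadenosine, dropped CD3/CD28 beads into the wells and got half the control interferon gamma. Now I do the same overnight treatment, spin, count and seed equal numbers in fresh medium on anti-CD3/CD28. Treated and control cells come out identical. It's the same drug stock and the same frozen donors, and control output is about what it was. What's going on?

You're most likely washing the drug out. With beads, 2-chloroadenosine was still in the well during activation, whereas now you remove it just before the cells are stimulated. It suppresses T cells largely through A2A receptors and cAMP, and that signal fades quickly once the agonist is gone.

Add it back at the original concentration when you resuspend the cells, give them 15 to 30 minutes, then seed them in that medium and leave it on until harvest. Do this before they reach the coated plate, because signaling starts as soon as they settle.

To confirm, split one donor's cells into vehicle, overnight treatment with washout, overnight treatment with drug added back, and drug during stimulation only. Run these on both beads and plates if you have enough cells. If suppression follows the presence of drug in both formats, it's solved, and you may be able to drop the overnight step altogether.

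If adding it back works only with beads, the coated antibody may be giving a signal strong enough to override the inhibition, even though control output looks similar. Titrate the anti-CD3 coating from about 0.3 to 5 µg/mL with CD28 held constant, and pick a dose giving roughly half-maximal interferon gamma. Failing that, go back to beads with the drug present throughout.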